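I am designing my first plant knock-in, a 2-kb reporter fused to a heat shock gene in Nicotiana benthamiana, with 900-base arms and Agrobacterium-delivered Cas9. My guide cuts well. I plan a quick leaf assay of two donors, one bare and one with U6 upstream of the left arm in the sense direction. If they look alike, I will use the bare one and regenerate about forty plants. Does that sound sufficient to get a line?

Add a third donor, with U6 downstream of the right arm in the antisense direction. Your pair could look identical while you miss a roughly fourfold improvement from the other end. You would then commit to a bare donor, which can leave you empty-handed even after a large regeneration effort.

Match the three constructs otherwise, and bracket each module, including its promoter, with guide sites. Use an intron-containing reporter fused in frame, and hold the nuclease and guides constant. Two days after infiltration, divide each signal by the bare donor's. Choose the best after at least three independent experiments. The preference for the right end is not well established across loci, so trust your screen. Consider another promoter class only once both ends have been tried, as a 2-kb insert does not rule out U6.

Forty plants is also optimistic. A 95% chance of success takes ln(0.05)/ln(1−p) plants, or about 100 if the knock-in frequency p is 3%. Validate candidates by sequencing both junctions with primers outside the arms, then confirm insert length and segregation.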